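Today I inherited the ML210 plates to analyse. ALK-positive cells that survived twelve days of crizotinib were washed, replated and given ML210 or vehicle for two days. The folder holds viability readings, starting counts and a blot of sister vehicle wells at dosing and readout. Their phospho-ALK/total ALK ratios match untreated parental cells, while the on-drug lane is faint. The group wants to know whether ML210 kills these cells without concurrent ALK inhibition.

I will divide each background-subtracted ML210 reading by the vehicle mean and fit the dose response as usual. That comparison misleads when a kinase stays suppressed after washing, making an apparent single treatment a combination. Here, the sister wells show parental levels of ALK phosphorylation at both ends of the assay, so the vehicle wells are a sound control and no extra waiting is needed. If ML210 takes viable cell numbers below the starting count, I will report that it kills these cells without concurrent ALK inhibition.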